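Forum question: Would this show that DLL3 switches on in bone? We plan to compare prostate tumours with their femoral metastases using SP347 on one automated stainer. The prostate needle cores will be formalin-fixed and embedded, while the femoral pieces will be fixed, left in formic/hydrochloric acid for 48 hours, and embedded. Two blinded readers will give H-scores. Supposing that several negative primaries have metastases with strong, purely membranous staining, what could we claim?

Best answer: Your two groups differ in preparation as well as in biology. Whenever only one side of a comparison gets an aggressive treatment, the treatment is a rival explanation for the difference. You can't dismiss it by saying that damage would only work against your finding, since the direction of a processing error has to be established.

Only your metastases go through acid, and the H-score ignores where in the cell the colour lies. You could therefore report a gain of DLL3 that arose in the decalcifier.

With SP347, 24–48 hours in that mixture can give DLL3-negative cells membranous staining, while dimming the granular cytoplasmic staining of true expressers. The cause is unknown and the evidence is limited to cell lines, but it is enough to block your claim. Record cytoplasm and membrane separately. Mark the membranous-only metastases as indeterminate, and count those pairs neither as gains nor as concordant negatives. Restaining the blocks won't undo anything, so arrange now for some soft tumour from each femur to be embedded without decalcification, and base the comparison on that.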